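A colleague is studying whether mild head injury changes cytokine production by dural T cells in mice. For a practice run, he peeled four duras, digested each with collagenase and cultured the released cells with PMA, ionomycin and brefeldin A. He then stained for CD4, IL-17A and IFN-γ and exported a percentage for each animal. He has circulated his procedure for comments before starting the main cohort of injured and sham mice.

Stimulate each dura in one piece, and digest it only when stimulation is over. His order is standard elsewhere and can work, but with dura it is reported to cost substantial viability. Percentages based on a handful of survivors are imprecise, and uneven death among subsets could distort the injury comparison.

I recommend the following revision.

1. Lift the dura off the skullcap in ice-cold PBS, keeping it intact.
2. Immerse it in RPMI supplemented with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's recommended concentration. Allow four hours at 37°C in 5% CO₂.
3. Move the tissue into 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C.
4. Break it up by vortexing and firm pipetting, filter at 70 µm, wash twice with cold PBS and load a V-bottom plate.
5. Apply the viability dye and surface antibodies. Fix, permeabilize and stain for both cytokines.

It is sensible, though untested, to include brefeldin A during digestion so that secretion does not resume. The same goes for spinning down the stimulation medium and adding its cells to the digested sample.

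The case for this order rests on an observation that one laboratory made and did not quantify. Before committing the cohort, he should run a few matched duras each way with identical reagents. He should compare viability, absolute numbers of live CD4+ T cells and cytokine staining above an intact dura incubated with brefeldin A alone. The absolute numbers matter because cells that have fallen apart never register with the viability dye.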